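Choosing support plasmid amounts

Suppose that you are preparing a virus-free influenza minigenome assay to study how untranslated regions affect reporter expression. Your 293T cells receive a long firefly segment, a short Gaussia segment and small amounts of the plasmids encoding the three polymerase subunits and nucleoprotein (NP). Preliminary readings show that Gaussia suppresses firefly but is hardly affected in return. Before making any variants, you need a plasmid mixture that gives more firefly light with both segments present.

Raise NP in proportion with the polymerase subunits, and judge the outcome by raw firefly in wells containing both reporters. Supplying only polymerase seems logical when the segments compete for it, but this can reduce expression, particularly from the longer segment. Even if extra NP does nothing at baseline, the original amount may be inadequate once its partners increase.

First, prepare four mixtures: baseline, increased NP, increased polymerase, and all four plasmids increased by the same factor. Bring them to equal total DNA with empty vector.

Second, test each mixture in replicate with firefly only, Gaussia only and both segments. Include untransfected wells for background and, ideally, a control expressed independently of the viral polymerase. The Gaussia segment cannot fill that role, because it competes and responds to the treatment.

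Third, measure output by dividing each raw signal by the matching baseline signal.

Fourth, measure balance within each mixture as R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. An R below one means that competition favours Gaussia.

Fifth, examine the four readings behind any increase in R. If firefly alone halves and nothing else moves, R doubles without any gain in light. Rescue requires F together to exceed its baseline value, and a fold change in R cannot tell you by how much it will do so.

Finally, decide on repeats from the baseline wells, replicate agreement and the independent control. Low counts with extra polymerase may be real, although R becomes unreliable near background.

Long templates may depend more heavily on NP, but this mechanism is unproven, and limiting host factors could contribute. The pattern also comes from just one system and may shift with plasmid proportions, reporter length, untranslated regions or cell type. Take your numerical expectations from replicated pilots at your own doses.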